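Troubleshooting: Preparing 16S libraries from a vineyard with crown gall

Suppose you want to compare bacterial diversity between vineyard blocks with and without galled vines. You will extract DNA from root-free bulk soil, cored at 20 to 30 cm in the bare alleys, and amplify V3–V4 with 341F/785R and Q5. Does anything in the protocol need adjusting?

No change is needed. Chloroplast swamps these primers when the extract is rich in plant DNA, as with ground gall tissue. There, a reverse primer with a protected 3′ chloroplast mismatch is worth using, after a pilot, since its performance varies by lab. Root-free soil from bare alleys contains little plant DNA, so you would gain almost nothing while risking coverage of soil groups such as Chloroflexi and Planctomycetes. Keep 341F/785R and Q5, and discard the occasional organelle read during routine filtering.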